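A number meant to report one property can rank samples by another that also enters it. Scanning ion-conductance microscopy illustrates this. It measures height with a hovering pipette, which approaches strongly charged surfaces more closely and reads them as too low. Weakly charged layers on top then seem too thick. Averaging opposite voltages sounds like a cure, but leaves the error.

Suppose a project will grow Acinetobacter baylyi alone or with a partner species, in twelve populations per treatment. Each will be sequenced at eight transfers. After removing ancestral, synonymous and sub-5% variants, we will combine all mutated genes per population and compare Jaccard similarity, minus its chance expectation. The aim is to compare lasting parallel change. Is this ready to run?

This score also has an unintended input, and safeguards aimed elsewhere will leave it in. Similarity stands for height, and mutations detected at a single transfer stand for charge. When private, they increase the union of genes but not the overlap, so the treatment with more reads too low by comparison.

The routine corrections are as falsely reassuring as voltage averaging. Transients can exceed 5%, and chance similarity is only about 0.003 for short lists in a 3,000-gene genome. Unlike the microscope's error, this one needs no physical model, just an added filter.

1. Count the transfers at which each mutation appears, before collapsing to genes.
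2. Build one set from all mutations and another from those detected at least twice.
3. Check transient-only gene counts against treatment, depth and batch.
4. Test both treatment differences by permuting population labels.
5. Report both, and use the persistent sets for conclusions about lasting change.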